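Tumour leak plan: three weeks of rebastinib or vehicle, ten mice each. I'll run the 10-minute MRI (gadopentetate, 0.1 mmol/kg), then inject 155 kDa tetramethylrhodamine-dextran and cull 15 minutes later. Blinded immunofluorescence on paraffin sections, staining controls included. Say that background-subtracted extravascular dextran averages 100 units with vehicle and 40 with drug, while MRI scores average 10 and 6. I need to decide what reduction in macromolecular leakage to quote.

If your figure turned out wrong despite clean staining controls, I would look at what happened before the sections were stained, starting with the MRI. Some gadopentetate will still be circulating when you inject the dextran. However, it does not fluoresce under these conditions or resemble the rhodamine label, and 0.1 mmol/kg is a routine dose whose osmotic load is small once diluted in the animal. Both groups receive it, so it would have to alter leakage substantially and differently between them to create a 100 versus 40 gap. That is very unlikely.

The other step those controls cannot see is dextran loss during fixation and paraffin processing. Use a lysine-fixable conjugate and process the groups together. Losing the same fraction from both leaves the ratio intact, whereas producing your result from equal leakage would require treated tumours to retain only 40% as much as controls. Nothing here suggests such a difference.

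I would also consider whether rebastinib has reduced the number of perfused vessels. That is plausible after three weeks of Tie2 inhibition, and it matters if you claim that each vessel is less permeable. It does not undo a reduction in the amount of dextran escaping into the tumour. Normalising to perfused vessel area would address the narrower claim.

Quote a 60% reduction in macromolecular leakage, calculated as (100 − 40)/100, and describe it as extravascular 155 kDa dextran signal at 15 minutes, with its confidence interval. Report the 40% fall in MRI score separately as supporting evidence. Gadopentetate is under 1 kDa, crosses vessel walls much more readily and depends more on blood flow, so the two figures need not agree and should not be averaged.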